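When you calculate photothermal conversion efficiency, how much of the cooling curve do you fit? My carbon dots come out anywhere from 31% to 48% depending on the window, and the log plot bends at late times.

I'd fit from a few seconds after laser-off until the temperature rise has fallen to about 30% of its maximum, roughly the first time constant. Beyond that, small baseline errors dominate the logarithm, which is the likeliest reason for your bend.

Better still, fit the raw temperatures to an exponential with a free baseline, and compare that baseline with measured ambient. Move the cutoff between 50% and 20% of the rise. If the time constant holds within about 5 to 10%, you're fine.

If it still bends, the liquid, cuvette and holder are probably cooling at different rates. Stir, cap the cuvette and minimise contact with the holder. Failing that, get the heat-loss coefficient directly from the steady temperature rise with a resistor delivering known power.

Use the same window rule for three independent runs, subtract a solvent blank, and report the window and whether you included the cuvette's heat capacity.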